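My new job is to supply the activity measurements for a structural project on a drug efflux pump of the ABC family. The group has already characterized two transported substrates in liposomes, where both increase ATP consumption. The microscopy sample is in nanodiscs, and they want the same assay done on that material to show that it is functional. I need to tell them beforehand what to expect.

I first need the drug-free rate in the discs, because each substrate's effect depends on what it is being compared with. The observed rate is approximately the average of the empty and loaded rates, weighted by the fraction of pumps in each condition. If discs accelerate the empty pump enough, a former stimulator will pull that average down. Promising two increases could make us discard a healthy sample.

Should I predict no response, then? ABCG2 argues against that too. Its brisk nanodisc turnover climbs further with estrone-3-sulfate and drops with topotecan, although both stimulate in liposomes. The larger topotecan probably slows the closure needed for hydrolysis. That mechanism is inferred, lipids may contribute, and other pumps may differ.

I will tell the group that either direction is possible unless we find data for these compounds in matching discs. Then I will measure vehicle, both substrates and a known inhibitor together, starting with 50 µM substrate, 2 mM ATP and 10 mM MgCl₂ at 37 °C. A concentration series, a second reconstitution and parallel liposomes will show whether any reversal holds.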